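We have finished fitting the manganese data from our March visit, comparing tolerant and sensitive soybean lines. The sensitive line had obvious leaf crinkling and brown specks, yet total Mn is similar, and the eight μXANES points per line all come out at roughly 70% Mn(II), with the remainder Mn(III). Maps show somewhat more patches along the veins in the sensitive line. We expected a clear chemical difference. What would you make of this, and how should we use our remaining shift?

I wouldn't conclude yet that the chemistry is the same. Points that give clean μXANES may be Mn-rich even off the patches, so they can agree while dilute tissue differs. Place yours on each map's intensity histogram, allowing for thickness. If much of the Mn lies in dimmer pixels, you need bulk spectra to compare the lines.

They may still differ mainly in where they put manganese, or how much their cells tolerate. Similar totals with different symptoms are well known in Mn toxicity, and average chemistry need not differ. However, brown specks usually contain oxidized Mn, and eight points could easily have missed them.

I'd also question the uniform 30% Mn(III). The beam can oxidize or reduce Mn in leaves, and a poorly matched Mn(II) reference can create an apparent Mn(III) fraction. Before returning, compare first and last scans, refit with aqueous Mn(II), malate and citrate references, and overlay the maps on leaf photographs.

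Assuming eight hours, I'd divide the shift this way:

- Use one hour for references and dose tests on both specks and green tissue.
- Take two hours for bulk XANES on both lines, using a broad beam on intact leaves or powder kept frozen. Compare with your points using the same references.
- Spend three hours mapping leaves of matched age from at least three plants per line, at several energies across the edge, to image oxidation state.
- Keep two hours for quick XANES on specks, veins and green tissue, including sensitive leaves without symptoms yet, since oxidation may simply follow injury.

Compare patch area and the share of Mn in patches, plant by plant. If the lines match in both bulk and point spectra at low dose, report similar speciation and put the remaining time into more maps to test the vein pattern.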